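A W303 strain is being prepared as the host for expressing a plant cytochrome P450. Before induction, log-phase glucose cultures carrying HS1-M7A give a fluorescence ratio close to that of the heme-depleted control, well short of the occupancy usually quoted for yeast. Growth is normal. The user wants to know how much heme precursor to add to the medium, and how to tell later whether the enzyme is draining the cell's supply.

**Likely cause:** This reading is normal with functional Hap1, which keeps free heme low without causing deficiency. The quoted 20-50% belongs to HAP1-defective S288C derivatives.

**Action:** Do not supplement to reach that figure. Introduce HS1 and measure its eGFP/mKATE2 ratio, R. Calculate occupancy as (R − R_empty)/(R_full − R_empty), using heme-depleted and permeabilized, hemin-saturated cells of this strain for the limits. Expect roughly 70%, but rely on your own baseline, since W303 data are sparse. If HS1 is well loaded, use it to watch for depletion, rechecking the baseline in induction medium. M7A has almost no room to fall.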